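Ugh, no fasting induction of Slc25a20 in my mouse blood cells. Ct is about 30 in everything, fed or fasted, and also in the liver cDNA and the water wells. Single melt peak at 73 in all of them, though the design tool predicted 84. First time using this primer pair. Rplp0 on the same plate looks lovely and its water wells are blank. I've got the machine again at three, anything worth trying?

That's almost certainly primer dimer, given the same Ct in water and a melt 11 degrees below prediction. Liver should have plenty of Slc25a20, so the assay has failed and you haven't tested induction yet. Rplp0 says your cDNA and mix are fine.

Before three, put the sequences from the tube labels through Primer-BLAST against mouse RefSeq mRNA. Look for the wrong species, a typo or a reverse primer that wasn't reverse complemented. If you find one, skip the run and reorder.

If they match, make fresh dilutions of both primers in case of a mix-up, and run only liver and water. Try 100, 200 and 400 nM across an annealing gradient of 56 to 64 °C, or at 60 if there's no gradient. You want liver in the low to mid twenties with one peak near 84, and blank water. You can also run this morning's products on a 3% gel: a band around 40 to 60 bp supports dimer, while one at the intended size in water points to contamination.

Either way, I'd order two new intron-spanning pairs today, since a pair that misses liver is rarely worth rescuing. Save your blood cDNA until one gives 90 to 110% efficiency on a liver dilution series. Even with working primers, Slc25a20 may stay flat in mouse mononuclear cells after a 24-hour fast, so also order Srebf1, Insig1 and Scd1, which tend to fall as insulin drops. That varies between labs, so check it in your own fed and fasted samples.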